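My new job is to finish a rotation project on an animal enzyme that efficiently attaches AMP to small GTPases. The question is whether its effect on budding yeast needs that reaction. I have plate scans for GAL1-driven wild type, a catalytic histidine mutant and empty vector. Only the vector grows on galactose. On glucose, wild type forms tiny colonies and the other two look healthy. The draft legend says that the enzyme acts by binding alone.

I should base the answer on wild type versus mutant on glucose. Repression is incomplete, and a trace of enzyme can modify many targets, so those tiny colonies point toward catalysis. Galactose may produce enough weakly active mutant to erase the contrast.

I will repeat both plates with equal densities of new, independent clones kept in glucose, and verify mutant expression. If the gap holds, I will rewrite the legend. Why the induced mutant inhibits is still unproven, but rescue by a second active-site change at similar protein levels would implicate leftover activity.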